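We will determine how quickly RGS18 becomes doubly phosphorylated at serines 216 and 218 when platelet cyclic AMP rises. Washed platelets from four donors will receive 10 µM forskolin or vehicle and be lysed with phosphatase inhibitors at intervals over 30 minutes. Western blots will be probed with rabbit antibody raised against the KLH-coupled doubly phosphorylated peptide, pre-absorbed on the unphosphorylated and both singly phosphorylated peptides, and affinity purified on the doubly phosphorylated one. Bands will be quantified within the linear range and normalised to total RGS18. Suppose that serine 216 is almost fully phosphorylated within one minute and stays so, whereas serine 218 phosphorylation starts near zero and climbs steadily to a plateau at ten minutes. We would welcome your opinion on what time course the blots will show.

I first need to work out which site limits the appearance of the doubly phosphorylated protein. Serine 216 is almost fully occupied within a minute, so from then on nearly every molecule phosphorylated at serine 218 carries both phosphates.

Could the antibody report something else? The sites are close together, and serum raised against this peptide will probably contain antibodies that need only one phosphate, or neither. Affinity purification alone would retain those. Recognition of phosphoserine 216 would produce a jump in the first minute, and recognition of unphosphorylated protein would raise the baseline. However, the serum has been absorbed against all three unwanted forms, which removes precisely those antibodies. To obscure the slow rise, residual binding would have to be a substantial fraction of the specific signal, and that is unlikely after this preparation. A dot blot of the four peptides would be an easy confirmation.

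I also wonder whether phosphorylation could hinder the total RGS18 antibody and distort the ratio. That would require its epitope to overlap these residues, and nothing here suggests that it does.

I therefore expect the normalised band to start near background, remain faint at one minute, and climb steadily to a plateau at about ten minutes, staying there through 30 minutes. If the rise is approximately linear, it will be half-maximal at roughly five minutes. Vehicle samples should stay near baseline. The blots will follow serine 218, the slower site, and so give the true time course of double phosphorylation.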